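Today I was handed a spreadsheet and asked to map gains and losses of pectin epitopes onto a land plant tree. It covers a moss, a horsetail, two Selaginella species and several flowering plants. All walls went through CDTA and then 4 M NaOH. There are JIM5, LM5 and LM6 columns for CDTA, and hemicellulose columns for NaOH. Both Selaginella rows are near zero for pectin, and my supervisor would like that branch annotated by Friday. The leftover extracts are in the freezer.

The two nearly blank rows are both spikemosses, and nobody probed their NaOH extracts for pectin. That is where spikemoss pectin epitopes mostly end up. If I score these cells as absences, I could turn a difference in solubility into an evolutionary loss.

I'll mark them unknown and print the frozen alkali extracts for JIM5, LM5 and LM6. Is JIM5 worth including once the esters are gone? Yes, it can still detect homogalacturonan after 4 M NaOH, although labs differ on this, so I'll run LM19 too.

The horsetail needs the same attention, since its galactan and arabinan may favor alkali. That evidence is tentative, as is generalizing across Selaginella, so I'll probe both extracts of every species together. Then I can compute NaOH / (CDTA + NaOH) for each antibody from unsaturated spots matched for starting wall mass.

A signal in either extract counts as presence, with graded enzyme digestion and buffer controls to confirm surprises. Anything still blank needs section labeling and sugar measurements on walls, extracts and residue. The tree has to wait for the rescoring.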